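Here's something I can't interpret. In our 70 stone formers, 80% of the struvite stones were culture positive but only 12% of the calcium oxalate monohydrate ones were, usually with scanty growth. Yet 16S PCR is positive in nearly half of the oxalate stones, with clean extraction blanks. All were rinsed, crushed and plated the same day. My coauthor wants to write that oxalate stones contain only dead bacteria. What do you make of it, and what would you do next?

I wouldn't write that. Some oxalate stones did grow, and PCR can't distinguish dead bacteria from live ones you failed to recover. My first suspicion is low numbers plus poor release, since calcium oxalate monohydrate is hard and dense, whereas struvite crumbles and is usually heavily colonised. With growth that scanty, slightly poorer release can turn a culture negative. Old DNA trapped during stone growth is also plausible, and both may be true.

I'd split the next ten or so oxalate stones and try the following:

- Compare your usual crush with bead beating, which probably frees more cells than it kills if kept brief. Use a reinforced tube, metal beads and 1 mL of buffer, starting with 15 seconds at about 8,000 rpm and adjusting to the shortest run that gives a slurry. Otherwise, try fine grinding followed by five minutes of bath sonication. Match fragment weights and plate equal volumes with the grit. Higher counts indicate poor release.
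- Plate 100 µL or more and put the remainder in enrichment broth, with processing blanks, to catch low loads. Check new isolates against the patient's urine cultures.
- Add chocolate and anaerobic blood agar for five to seven days. Sequencing your existing PCR products will show whether you are missing fastidious organisms.
- Spike a portion before grinding or beating to check that processing doesn't kill cells, and review preoperative antibiotics.

If cultures remain negative, RNA detection or propidium monoazide PCR can add evidence, though both are difficult in scanty, mineral-rich samples.

For now, you could write, "Bacterial DNA was detected more often than bacteria were cultured from calcium oxalate monohydrate stones, which may reflect nonviable organisms, low numbers or incomplete recovery."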